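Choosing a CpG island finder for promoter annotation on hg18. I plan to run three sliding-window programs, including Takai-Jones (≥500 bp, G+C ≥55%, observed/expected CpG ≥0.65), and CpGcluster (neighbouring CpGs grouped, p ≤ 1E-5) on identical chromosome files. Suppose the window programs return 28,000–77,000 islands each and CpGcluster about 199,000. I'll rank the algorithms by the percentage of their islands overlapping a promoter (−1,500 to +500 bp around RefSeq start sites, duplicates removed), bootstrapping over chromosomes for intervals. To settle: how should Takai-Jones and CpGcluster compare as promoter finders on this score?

The score begins with CpG-rich sequence, which each program cuts into islands differently. Takai-Jones merges windows into long segments and discards anything under 500 bp, including most Alu repeats. CpGcluster has no minimum length, so it retains short clusters in repeats, exons and unannotated regulatory sequence, and can split one promoter island into several pieces.

At the overlap step, pieces within the promoter window each score a hit, while pieces of the same island just outside it score misses. Splitting can therefore push either way. Promoters with no prediction never enter the calculation, so missing them costs nothing.

The final division matters most. There are roughly 20,000–25,000 distinct promoters, of which perhaps 13,000–15,000 have islands. If Takai-Jones returns around 40,000 islands, it scores roughly 35%. To match that, CpGcluster would need about 70,000 hits, or five per island-bearing promoter. A more plausible two per promoter gives roughly 15%, even if both programs find exactly the same promoters. Bootstrapping chromosomes will only put tight intervals around this built-in difference.

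Takai-Jones should therefore score about two to three times higher, but that will not establish it as the better promoter finder. The gap mainly reflects how many predictions these settings admit, and CpGcluster probably reaches as many promoters or more. A fair comparison would merge neighbouring fragments, tighten CpGcluster's p-value until island count or genomic coverage matches, and report the fraction of distinct promoters recovered alongside the fraction of predictions that hit one.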